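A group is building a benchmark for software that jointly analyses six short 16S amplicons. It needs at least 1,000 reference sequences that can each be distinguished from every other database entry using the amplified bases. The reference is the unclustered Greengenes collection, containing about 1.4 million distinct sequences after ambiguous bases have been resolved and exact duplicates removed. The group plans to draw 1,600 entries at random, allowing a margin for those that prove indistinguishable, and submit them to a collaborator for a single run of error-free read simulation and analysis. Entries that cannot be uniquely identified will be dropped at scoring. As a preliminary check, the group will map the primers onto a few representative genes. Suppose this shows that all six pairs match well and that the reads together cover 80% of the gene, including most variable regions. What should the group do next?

Getting 1,000 usable entries from 1,600 requires at least 62.5% of the draw to be unique over the amplified bases. Sampling luck moves the count by only about twenty either way, and error-free simulation removes sequencing mistakes from consideration. What I need to know is whether the database's unique fraction is comfortably above that threshold.

Covering 80% of the gene, including most variable regions, should separate sequences that differ at many positions. But each entry must be separated from its very closest neighbours among 1.4 million, and this collection is unclustered. Heavily sampled organisms contribute crowds of nearly identical sequences. Removing exact duplicates leaves entries that differ by one base, or only in how far their ends extend, and resolving ambiguous bases may create further close relatives.

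Suppose a single difference has a one in five chance of falling outside the reads. An entry with one such neighbour stays unique 80% of the time, but with three the figure is about 51%, and with ten it is about 11%. Natural differences favour the covered variable regions, which helps, whereas sequencing errors in the original deposits need not. A random draw also picks from crowded groups in proportion to their size. I cannot tell from these facts how the effects balance, and mapping primers to a few genes says nothing about close neighbours.

If the unique fraction is 80%, the group gets about 1,280 entries. If it is 50%, they get 800, and discover the shortfall only after spending their single run. Either seems possible to me. Yet the answer can be calculated beforehand with an ordinary computer, by extracting the bases the reads would cover from every entry and grouping identical results.

I would have the group do that across the whole database, then draw its 1,600 at random from the entries that stand alone. I am unsure whether the original draw would have failed, but very confident that this one will supply enough.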